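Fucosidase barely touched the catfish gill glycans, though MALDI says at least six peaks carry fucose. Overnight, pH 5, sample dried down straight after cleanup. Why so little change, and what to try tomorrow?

My best bet is a linkage mismatch or blocked fucose, since MALDI shows that fucose is present but not how it is attached. In order of likelihood:

1. The enzyme doesn't suit the linkage. Bovine kidney fucosidase favors core alpha1-6 and is slow on antennary alpha1-3/4, which needs an enzyme such as almond meal fucosidase. Alpha1-2 fucose is best tested with its own specific enzyme.
2. Neighboring residues are in the way. Add sialidase, then beta-galactosidase and hexosaminidase if needed. Some reducing-end labels also hinder core fucose removal, so check that your enzyme suits yours.
3. The enzyme is weak or inhibited. Drying doesn't remove salts and can leave residual acid. Redissolve fully in aqueous buffer, check the pH against the datasheet, and use more enzyme.

Tomorrow, set up IgG glycans with your fucosidase, both alone and mixed with sample, using the same label if any. For an alpha1-3/4 enzyme, use a Lewis X standard instead. Failure in both points to the enzyme or conditions, and failure only in the mixture means more cleanup. In parallel, digest sample overnight at 37 °C with the complementary fucosidase, with and without sialidase, and keep an untreated portion.

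Read the results by MALDI, looking for losses of 146 Da. If nothing moves, MS/MS, ideally after permethylation, can confirm and locate the fucose. Check those spectra for an extra hexose on the fucosylated antenna too. In zebrafish eggs, a Gal beta1-4Gal cap on Lewis X blocks alpha1-3/4 fucosidase and resists bovine testis galactosidase, though catfish gill may not carry it.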